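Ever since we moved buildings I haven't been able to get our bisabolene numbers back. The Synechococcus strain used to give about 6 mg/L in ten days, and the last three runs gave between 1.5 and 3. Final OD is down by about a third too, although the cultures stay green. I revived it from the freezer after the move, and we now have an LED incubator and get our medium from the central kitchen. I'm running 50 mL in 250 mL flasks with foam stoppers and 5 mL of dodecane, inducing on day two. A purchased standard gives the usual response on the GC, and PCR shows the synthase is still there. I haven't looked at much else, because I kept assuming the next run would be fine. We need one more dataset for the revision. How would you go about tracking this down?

I'd start with the incubator. Growth has fallen along with titre, and a change in light or carbon supply would explain both. Your yield per OD is also down, to roughly 40 to 75% of what it was, so lower biomass isn't the whole story. LEDs can deliver very different usable light at the same nominal setting, because cyanobacteria use blue light poorly. Measure PAR at flask height, look up the spectrum and check the temperature in a flask of water. Confirm the photoperiod and shaking, and whether the old incubator had added CO2. Match the old conditions wherever you can.

The medium comes next. Compare the kitchen's recipe with yours, particularly nitrate, iron, trace metals, buffer and bicarbonate, and make one batch yourself. In the unlikely event that theirs uses urea instead of nitrate, check growth in it with and without dodecane, since dilute cultures on urea may tolerate the overlay less well. Prepare fresh inducer too, as stocks may have thawed during the move.

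Third is the revived strain. PCR shows that the synthase is present, but misses point mutations and mixed populations. I rank this lower because cells that stop producing usually grow better. Streak it on selective plates now so that colonies are ready if needed.

Then run your medium against the kitchen's under both current lighting and your best match to the old, ideally in a borrowed fluorescent incubator. Triplicates make twelve flasks, all from one preculture with fresh inducer. Induce at the OD you used to reach on day two, since slower cultures are now being induced thinner. Follow OD and sample the dodecane on days four, seven and ten. Growth should point to the answer within five days.

If growth recovers but titre doesn't, screen about six colonies, sequence the whole cassette and revive your earliest vial. Freeze any good producer immediately.

For the revision, run the reference strain alongside your new conditions. If absolute titres stay low, that comparison is still defensible, provided you report the changed conditions and give both mg/L and yield per OD.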